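Injecting a poorly absorbed antibiotic is meant to reveal its effects on a rat while leaving the gut bacteria alone. Yet injected vancomycin lowers bacteria-related metabolites much as oral doses do, possibly by entering bile. Subtracting the injected group can then understate the bacteria's contribution. In general, a control that partly reproduces a treatment makes the treatment look weak.

**Exercise**

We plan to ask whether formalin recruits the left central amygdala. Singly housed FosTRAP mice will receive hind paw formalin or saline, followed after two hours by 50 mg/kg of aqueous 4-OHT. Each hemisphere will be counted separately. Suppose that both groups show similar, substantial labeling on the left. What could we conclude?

**Solution**

We could conclude only that formalin didn't detectably exceed saline at this delay. Saline, like the injected antibiotic, partly reproduces the effect it was supposed to lack: handling and puncture activate the central amygdala, and 4-OHT at two hours still captures those neurons. A real formalin response could be buried among them, so calling the left side unresponsive would be premature.

Repeat the experiment with a delay chosen to separate the groups. At about five hours, saline labeling is near unstimulated levels and formalin labeling persists, although the best interval isn't established. Inject at 9:00, give 4-OHT at 14:00, and add a group receiving 4-OHT alone. Verify that saline approaches this group, then compare formalin with saline on the left, treating each mouse as one replicate.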